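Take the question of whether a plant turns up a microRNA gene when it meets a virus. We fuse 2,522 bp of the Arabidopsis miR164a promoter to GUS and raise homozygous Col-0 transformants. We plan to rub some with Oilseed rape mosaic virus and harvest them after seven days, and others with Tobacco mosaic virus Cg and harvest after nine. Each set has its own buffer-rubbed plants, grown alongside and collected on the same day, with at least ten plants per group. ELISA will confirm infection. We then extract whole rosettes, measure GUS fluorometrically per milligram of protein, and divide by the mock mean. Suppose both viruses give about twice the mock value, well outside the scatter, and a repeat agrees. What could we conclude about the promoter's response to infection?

The main thing to weigh is whether infection could double GUS per milligram of protein without acting on the promoter. Infected leaves can lose Rubisco, which shrinks the denominator, but explaining your result that way would take the loss of half the soluble protein while GUS was spared. That is unlikely after seven to nine days, especially as abundant coat protein pushes the other way. GUS is already very stable, leaving limited room for further stabilisation, and a rate measurement in diluted extract is little affected by background fluorescence. A general doubling of expression relative to total protein is also improbable.

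Tobamoviruses also suppress RNA silencing, so they could release a partly silenced transgene. That requires your lines to be substantially silenced already, which is unlikely if they express steadily and independent insertions agree. An infected constitutive GUS line would be a useful check on general effects, though I would expect it to change little. Rubbing injury and plant age are covered by your same-day mocks.

You could reasonably conclude that infection with either virus increases the activity of this miR164a promoter fragment, giving about twice the reporter accumulation across the rosette. That figure averages over tissues and several days, so local or transient induction could be greater. It does not show that the viruses act directly on the promoter, that they are equally potent given the different harvest days, or that mature miR164 doubles. Measuring endogenous pri-miR164a would extend the finding to the native gene.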